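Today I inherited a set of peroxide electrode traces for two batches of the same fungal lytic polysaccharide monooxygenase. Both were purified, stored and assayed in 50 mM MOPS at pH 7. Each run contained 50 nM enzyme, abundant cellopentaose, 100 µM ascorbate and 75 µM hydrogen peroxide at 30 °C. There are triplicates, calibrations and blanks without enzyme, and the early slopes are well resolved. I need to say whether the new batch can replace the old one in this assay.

My first thought is whether the buffer could distort these curves. That happens with some of these enzymes in phosphate, which can slow copper reduction about tenfold and hasten inactivation during peroxide-driven turnover. The slower reduction costs product only when re-reduction becomes limiting, so a normal starting slope can hide it. With phosphate present, I would want separate buffer comparisons for reduction, initial rate and lifetime.

These batches have been in MOPS throughout, however. There is no phosphate to cause the problem, and MOPS is the reference I would have chosen anyway. I can do the ordinary batch comparison with the traces I have.

1. I will settle the acceptable difference between batches before looking at the results, using the normal repeatability of this assay.

2. I will convert each electrode signal to peroxide concentration with its calibration and account for the background loss seen in the blanks.

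3. I will fit the early, linear part of each trace, using the same rule to choose the window every time. Dividing the corrected consumption rate by 0.05 µM enzyme gives the initial rate per enzyme.

4. I will divide the total corrected peroxide consumption by the enzyme concentration and record that separately. If a run uses all its peroxide, the figure is only a lower bound on what the enzyme could do.

5. If a trace levels off with peroxide left, I will repeat that run and add fresh enzyme at the plateau. Renewed consumption would indicate inactivation, which can occur in any buffer and would matter if one batch suffered it sooner.

6. I will calculate the ratio of new to old for both measures, with confidence intervals from the replicates.

If those intervals lie within the agreed margin, I will approve the new batch and record the assay conditions. A phosphate titration or stopped-flow measurement would add nothing to this decision.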